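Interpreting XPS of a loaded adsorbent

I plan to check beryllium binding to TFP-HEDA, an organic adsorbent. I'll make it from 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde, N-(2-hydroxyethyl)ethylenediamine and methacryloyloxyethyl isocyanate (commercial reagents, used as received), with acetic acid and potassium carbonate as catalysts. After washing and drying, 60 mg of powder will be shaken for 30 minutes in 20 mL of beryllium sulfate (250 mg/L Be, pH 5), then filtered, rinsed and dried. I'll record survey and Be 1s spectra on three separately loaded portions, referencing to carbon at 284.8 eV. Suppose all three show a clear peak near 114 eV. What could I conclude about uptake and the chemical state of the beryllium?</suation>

Metallic beryllium gives a Be 1s peak near 112 eV, whereas Be(II) in oxygen-rich surroundings appears around 114 eV. Referencing to carbon on an insulating powder is uncertain by a few tenths of an electronvolt, too little to confuse those states. Be(II) is also what you would expect, since nothing here could reduce it.

With no unloaded powder in the plan, could the peak come from the adsorbent or from impurities in reagents used as received? Carbon, nitrogen, oxygen and residual potassium have no core lines near 114 eV. Be 1s is also a very weak line, so a clear peak needs substantial surface beryllium, roughly on the order of an atomic percent. Trace contamination of these reagents could not supply that, and another element abundant enough to mimic it would show its stronger lines in the survey. The loading solution, which supplies 5 mg of beryllium per 60 mg of powder, is the only credible source.

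The peak position says much less about what surrounds the ion. Beryllium coordinated to the adsorbent's oxygen or nitrogen donors, hydroxide species formed at pH 5 and retained sulfate salt have binding energies too close to assign confidently from this peak alone. Rinsing should remove most soluble sulfate, and the S 2p region near 169 eV in your survey will indicate how much remains. XPS also samples only roughly the outer 10 nm, so a capacity in mg/g would require solution depletion measurements or digestion of the powder.

You could conclude that TFP-HEDA reproducibly takes up beryllium from the solution and retains it at its surface through rinsing, as Be(II), consistent with an oxygen-rich environment. The peak alone would not establish the amount bound or a particular coordination site.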